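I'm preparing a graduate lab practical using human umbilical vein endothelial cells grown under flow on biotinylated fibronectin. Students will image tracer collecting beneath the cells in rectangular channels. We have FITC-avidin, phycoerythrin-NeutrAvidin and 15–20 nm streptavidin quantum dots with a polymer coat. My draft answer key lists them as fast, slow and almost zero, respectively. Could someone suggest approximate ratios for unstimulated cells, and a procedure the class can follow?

Change the key first, because the dots may well come out fastest. A sensible expectation is an apparent permeability about four times that of avidin, with phycoerythrin-NeutrAvidin at about a third of avidin's value.

Bigger means slower only when tracers share a route. Your two proteins, at 67 and 300 kDa, both squeeze through junctions, so they make a good demonstration of sieving. The dots seem to go through cell bodies, which gives them far more surface to cross. Their amphiphilic coat might explain this, but that is unproven. Make sure students don't take a strong dot signal to mean that they damaged the junctions.

Have the class find out where each tracer goes as well as how quickly:

1. Beforehand, check in cell-free channels that brightness is linear with concentration and that the coating has a large excess of binding capacity.
2. Run in about 0.1 µM tracer in 1% albumin and measure the filled lumen to get I₀.
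3. Photograph the substrate every two minutes for around twenty minutes, with a quick flush before each image. This gives I.
4. Take the slope of I against time, since captured tracer keeps accumulating. Then use P = (dI/dt)(V/A)/I₀, with V/A = ab/[2(a+b)] for width a and height b. I and I₀ must reflect tracer amounts in the same stretch of channel.
5. End with 10 nM platelet-activating factor to make the faint protein leak sites visible, and overlay everything on cell outlines and nuclei. Look for avidin along borders, the big protein at three-cell corners, and dots spread over cell bodies with dark nuclei.

Include a biotin-free channel or remove the cells afterward, because dots sitting inside thin cytoplasm give the same picture. Until then, students should write "apparent permeability." Add a lectin stain too, as a depleted glycocalyx may boost dot flux with little effect on avidin.

Do a practice run before printing the key. Those ratios come from one rat cell type and one dot formulation, with no fluid flow across the wall, and your cells may differ.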